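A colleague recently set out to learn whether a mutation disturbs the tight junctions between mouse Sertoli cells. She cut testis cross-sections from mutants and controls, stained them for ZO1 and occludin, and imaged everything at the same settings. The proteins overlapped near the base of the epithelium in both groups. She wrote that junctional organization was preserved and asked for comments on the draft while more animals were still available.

Checking basal colocalization in sections is the customary approach, but it cannot establish even gross organization. The junctions form a mesh parallel to the tubule wall. Cut edge-on, both an intact mesh and a badly fragmented one can give overlapping dots and arcs. Her draft should say only that the proteins remain basal.

To judge continuity, she needs surface views of whole tubules.

1. Remove the tunica albuginea from a fresh testis and separate the tubules in PBS.
2. Clear interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize for 25 minutes in PBS containing 0.25% Triton X-100 and 0.05% Tween 20, and wash.
5. Block for 1–2 hours in PBS containing 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. Stain for ZO1 overnight at 4°C, ideally with WT1 for Sertoli nuclei. Wash, add secondary antibodies for 1–2 hours, wash and mount. Validate other antibodies, including occludin, on control tubules first.
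7. Take confocal stacks through the junctional layer and make maximum-intensity projections, omitting the far wall because it could fill gaps.

The deciding observation is whether ZO1 traces connected borders or lies in fragments. Parallel controls must show a connected network, or she should suspect processing damage. Because junctions remodel with stage, she should sample several regions per mouse. The fraction of fully outlined cells per animal is a sensible but unvalidated score. Sensitivity to mild defects is unknown, and germ cell loss may alter the pattern.

She should also section the other testis for claudin-11, claudin-3 and JAM1, since the last two can move while ZO1 stays basal. Claims about membrane contacts need electron microscopy, and claims about sealing need interstitial sulfo-NHS-LC-biotin injection in separate testes.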